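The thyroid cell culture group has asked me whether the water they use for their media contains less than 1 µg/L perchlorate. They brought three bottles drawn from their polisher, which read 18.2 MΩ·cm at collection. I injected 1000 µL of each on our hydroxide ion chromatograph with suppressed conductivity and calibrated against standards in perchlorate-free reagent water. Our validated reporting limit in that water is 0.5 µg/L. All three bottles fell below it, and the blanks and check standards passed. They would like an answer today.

Before signing this off, I should ask whether a large injection could be hiding anything. That happens when a sample carries tens of mg/L of chloride and sulfate, as tap water often does. Perchlorate then elutes on the tail of those anions, and near 1 µg/L it can read a third to a half low against clean standards. The loss worsens with larger injections and lower concentrations. Laboratories differ on how much they lose, so for tap water I would check by dividing the response of a low spike in similar perchlorate-free water by that of an equal standard.

These bottles, though, hold water at 18.2 MΩ·cm. That resistivity leaves room for only traces of ions, so there is no large anion peak and no tail. My samples and standards have effectively the same matrix, and the ordinary calibration applies.

I will read the peak areas against the existing curve, with no cleanup cartridges or recovery correction. I am reporting all three bottles as below 0.5 µg/L, which meets the group's requirement.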